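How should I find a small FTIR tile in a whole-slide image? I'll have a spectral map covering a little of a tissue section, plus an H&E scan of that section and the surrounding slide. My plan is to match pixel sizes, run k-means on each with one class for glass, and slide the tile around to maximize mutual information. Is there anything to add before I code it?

Make the score aware of which class is background. Plain mutual information (MI) ignores what labels mean, so tissue over glass can count as agreement despite your glass class. In searches like yours, it tends to peak in large blank areas.

Set background to 0 in both images. Use closeness to the glass color for H&E, and an integrated absorbance threshold for FTIR. Apply that threshold to raw spectra, because resonance Mie correction makes empty pixels look strongly absorbing. Cluster what remains, then maximize restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

At each placement, b is the proportion of pixel pairs with two zeros, and m is the proportion with exactly one. MI still counts every pair. Stick to one log base, and treat the final term as zero if b is zero. This gently penalizes tissue against background without dictating which tissue clusters match.

It's a workable score, although the evidence doesn't show that the penalty alone beats MI. If you can locate a few tiles independently, run them with α = 0 and 0.25 under identical settings, and keep 0.25 if it gets them right. If you can't, go with 0.25.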